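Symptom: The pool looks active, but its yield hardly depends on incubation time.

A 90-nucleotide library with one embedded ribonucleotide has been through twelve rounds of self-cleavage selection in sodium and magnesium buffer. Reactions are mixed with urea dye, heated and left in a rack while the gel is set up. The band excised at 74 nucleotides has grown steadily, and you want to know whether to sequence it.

Likely cause: Intact guanine-rich strands may be refolding in the salty dye as it cools and running at the product position. This artifact's frequency is unknown, so test for it.

Check: Reheat the eluted band without salt and rerun it promptly. A return to 90 nucleotides means it was uncut.

Fix: Add twofold EDTA over magnesium, ethanol-precipitate and wash with 70% ethanol. Resuspend in 7 M urea and EDTA without added salt. Above all, load immediately after five minutes at 90 °C. If uncut strands dominate, restart from an early pool using this workup.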